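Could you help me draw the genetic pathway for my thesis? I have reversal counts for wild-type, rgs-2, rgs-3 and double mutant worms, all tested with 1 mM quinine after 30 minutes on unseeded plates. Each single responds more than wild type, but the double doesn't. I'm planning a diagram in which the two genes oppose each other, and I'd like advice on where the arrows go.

Hold the arrows, because that apparent suppression may be a delay. Singles typically become hypersensitive by 30 minutes off food, while the double can look defective until 45 to 60. Those estimates are tentative, so run all four genotypes at 10, 30, 45 and 60 minutes, using separate animals with buffer, 1 mM and 10 mM quinine. Plot each mutant's response minus wild type's at the same time, extending any rising curve. If the double becomes hypersensitive later, your 30-minute counts don't support opposing roles. Build the diagram from the complete curves.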